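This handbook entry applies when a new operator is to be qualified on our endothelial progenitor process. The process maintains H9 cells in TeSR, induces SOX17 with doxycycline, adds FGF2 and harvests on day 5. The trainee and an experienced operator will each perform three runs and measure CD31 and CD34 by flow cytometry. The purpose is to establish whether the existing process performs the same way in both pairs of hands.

When the goal is higher purity from H9 cells, they should spend several passages in E8 before induction. That gives close to 90% CD31+CD34+ cells, which is better than TeSR provides. Qualification asks whether a person can reproduce our TeSR process, so the lower conversion is part of the reference and does not bias the comparison.

1. Divide one TeSR culture between the operators for each pair of runs. A shared source keeps culture history from being mistaken for a difference in skill.

2. Begin at 10% confluence in Advanced DMEM/F12 with 2.5 mM GlutaMAX and 60 μg/mL ascorbic acid. Use the same reagent lots so that both operators start on equal terms.

3. Renew the medium each day, with doxycycline at 1 μg/mL during days 0–3 and 5 μg/mL during days 3–5. This sustains SOX17 induction for the required period.

4. On day 2, dissociate for 5 minutes in Accutase at 37°C, then plate 18,000 cells/cm² on iMatrix-511 with 5 μM Y-27632. Each operator counts and plates independently, because this handling is part of the assessment.

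5. Maintain 25 ng/mL FGF2 from day 2 onward, since strong CD31 expression depends on it.

6. Harvest on day 5 and apply the same CD31/CD34 gates to both samples. Requiring both markers avoids crediting incompletely converted cells that express only CD34.

7. Compare the paired results against a tolerance agreed beforehand. If the trainee's values are lower, review doxycycline dosing, replating and FGF2 addition, as errors there can reduce conversion.

Keep all six runs on TeSR-grown cells, and qualify the trainee if the results agree within that tolerance.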